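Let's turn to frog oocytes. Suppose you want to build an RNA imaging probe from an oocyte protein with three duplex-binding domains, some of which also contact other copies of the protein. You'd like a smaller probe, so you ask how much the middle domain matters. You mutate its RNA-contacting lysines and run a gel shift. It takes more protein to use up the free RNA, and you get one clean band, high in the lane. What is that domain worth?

You probably want to write ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. But who told you that both bands contain the same number of proteins? A mutant can bind more weakly and still make a bigger complex, apparently because it multimerizes. Then your ratio mixes lost contacts with altered assembly. Several linked proteins may hold RNA better, or they may tie each other up, so you don't even know the direction of your error.

Run wild type alongside, at low and high concentrations, and see whether the mutant band lags. Then comes the step I most want you to remember. Measure size by gel filtration at three or more protein concentrations spanning the transition. Blot for the protein, and include RNA alone and protein alone. Does the mass climb? Suspect multimers. Is the subunit count unclear? Use light scattering.

Some proteins do this and their relatives don't, and the mechanism isn't settled, so test yours. With matching stoichiometries, use your equation. Otherwise, report apparent Kd with size, and try a deletion you've verified is monomeric.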